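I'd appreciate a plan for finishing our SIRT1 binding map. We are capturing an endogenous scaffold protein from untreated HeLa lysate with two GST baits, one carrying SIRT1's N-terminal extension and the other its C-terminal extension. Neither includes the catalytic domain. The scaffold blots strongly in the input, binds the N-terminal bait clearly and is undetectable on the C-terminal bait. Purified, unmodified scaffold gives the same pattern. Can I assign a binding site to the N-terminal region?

Yes, provided the ordinary controls hold. An empty bound lane beside a strong input can be deceptive when a sirtuin bait recognizes an acylated lysine through its active site. Cells may remove that group before harvest, and one then treats them with nicotinamide to build it up. Your baits contain no active site, and the unmodified scaffold binds, so this interaction does not require acylation. Carry on with untreated cells.

Check on a stained gel that both fusions are intact, and load equal molar amounts onto the beads. Divide one lysate among the two baits and GST alone, keeping incubation and washes identical. Blot the eluates beside a known fraction of the input, using an unsaturated exposure. Subtract the GST background, express recovery relative to input, and repeat with independently prepared lysates.

If the pattern holds, report that the N-terminal region is sufficient for binding and that the C-terminal fragment shows none under these conditions. Smaller N-terminal truncations are the natural way to narrow down the site.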